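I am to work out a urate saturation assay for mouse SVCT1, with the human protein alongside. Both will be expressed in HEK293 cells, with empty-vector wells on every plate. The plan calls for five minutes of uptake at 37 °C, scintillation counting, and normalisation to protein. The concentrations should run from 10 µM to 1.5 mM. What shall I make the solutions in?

The cells' own urate uptake would be the obvious concern, but the empty-vector wells take care of that.

The awkward part is that the substrate dissolves best far from where I'd expect the protein to be comfortable. It's easy to veto such a condition with arithmetic, and forget that the inputs are guesses: that rate follows the abundance of one species in the bath, and that activity drops away either side of neutral.

I'll struggle to dissolve 1.5 mM urate at pH 7.4, whereas pH 10 will hold it. With the second pKa near 10, half becomes dianion, and allowing for stress I'd pencil in 40% activity. I'd then abandon the top of my curve for nothing, because both mouse and human SVCT1 keep roughly full urate uptake at pH 10 in an assay this short. Acid does slow SVCT1, but that tells me nothing about alkali. I couldn't have derived the tolerance, and its cause is unknown.

It also rests on little replication, so I'll verify it. I'll make sodium-matched Krebs–Ringer at pH 7.4 and pH 10, with 20 mM CAPS in the latter, and test 10 µM labelled urate in each. Clearance is counts per milligram per minute divided by counts per microlitre of medium, and I'll subtract the empty-vector value at each pH. I want linear uptake, intact cells, and a ratio near one with its confidence interval. If uptake changes substantially, I'll report neutral clearance over the soluble range. Otherwise the whole series goes into the alkaline buffer, and I'll multiply clearance by concentration, fit the rates, and label the constants as pH 10 values.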